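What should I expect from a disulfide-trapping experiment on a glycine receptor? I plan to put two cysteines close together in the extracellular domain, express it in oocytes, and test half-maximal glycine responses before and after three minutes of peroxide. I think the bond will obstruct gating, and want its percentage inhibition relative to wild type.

You may well see inhibition, but you are defining a specific effect as everything that one treatment removes. If the treatment also removes signal another way, the definition includes that too. People measuring receptor binding meet this with antibody fragments carrying cell-penetrating peptides: excess unlabelled fragment can lower binding even on nominally receptor-negative cells, so displacement overstates specificity.

Your equivalent would be current lost through a cysteine that never finds its partner. Wild type has neither introduced residue, so your percentage could come out too high.

Peroxide can cause just such a loss in the mouse sodium channel ENaC, large and unrelieved by DTT. That comes from one site, so for your receptor it's only grounds for checking. Run both single mutants through peroxide, a wash and 10 mM DTT. Also try 1 µM copper sulfate for about 40 seconds, which links the ENaC pair without depressing control currents. Copper may affect your receptor directly, so start with wild type. Quote the estimate from whichever reagent gives a wash-resistant, DTT-reversible change in the double mutant with the quietest controls.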